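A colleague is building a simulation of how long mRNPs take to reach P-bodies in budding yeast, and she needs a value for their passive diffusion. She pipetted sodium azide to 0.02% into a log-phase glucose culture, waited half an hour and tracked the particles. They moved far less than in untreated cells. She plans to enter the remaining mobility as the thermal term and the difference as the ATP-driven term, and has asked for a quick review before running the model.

The split is not ready for the model, because it depends on how the azide was delivered. Direct addition can remove about two thirds of mRNP diffusion, whereas the same dose after a sugar-free wash removes about a third. Her ATP-driven term could therefore halve with a change in handling. Direct addition acidifies the cytosol more, which may explain the gap, although the evidence is correlative and covers few particles.

She should divide one culture and repeat her treatment on part of it. She should wash another part five times in sugar-free medium, then resuspend it in 2% glucose with 0.02% azide. Untreated, starved and washed-then-refed controls belong at the same medium pH. After 30 minutes, she should measure ATP by luciferase, cytosolic pH by calibrated pHluorin, and cell volume, and calculate slowing as 1 − K(treated)/K(untreated), where K is the effective diffusion coefficient.

Next she should match the acidification with potassium sorbate, and the shrinkage with 0.4–0.8 M NaCl. If either reproduces the slowing, these data cannot justify an ATP-driven term.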